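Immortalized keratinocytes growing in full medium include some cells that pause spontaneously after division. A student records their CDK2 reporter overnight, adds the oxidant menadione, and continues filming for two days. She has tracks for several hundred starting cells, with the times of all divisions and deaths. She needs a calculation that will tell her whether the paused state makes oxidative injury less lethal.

Suppose quiescent cells survive with probability q and persistent cyclers with probability p. If menadione makes a fraction f of cyclers quiescent and equally protected, the initially cycling group survives at fq + (1 − f)p. Subtracting from q leaves (1 − f)(q − p), so starting labels reveal just a quarter of the benefit when three quarters convert.

She should therefore use post-treatment CDK2 traces to estimate survival separately for previously quiescent, newly quiescent and persistent lineages, rechecking among cells alive after most conversions. Quiescence-deficient p21 knockouts should then fare worse than wild type, relative to vehicle.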